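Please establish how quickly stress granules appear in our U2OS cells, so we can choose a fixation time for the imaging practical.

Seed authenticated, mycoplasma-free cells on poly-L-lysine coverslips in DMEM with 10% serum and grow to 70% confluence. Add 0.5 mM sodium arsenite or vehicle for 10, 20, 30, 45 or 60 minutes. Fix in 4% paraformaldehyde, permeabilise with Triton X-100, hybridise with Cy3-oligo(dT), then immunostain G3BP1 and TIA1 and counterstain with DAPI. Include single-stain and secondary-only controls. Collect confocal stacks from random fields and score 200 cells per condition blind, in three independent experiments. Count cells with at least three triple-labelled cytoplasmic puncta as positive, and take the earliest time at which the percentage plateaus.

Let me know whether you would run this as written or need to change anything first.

What I would be counting is polyadenylated RNA that leaves polysomes and gathers with G3BP1 and TIA1, so I am checking whether it forms granules on schedule and stays there until imaging. Arsenite at 0.5 mM is a strong trigger in U2OS cells, and I would expect, as a rough estimate, most cells to respond within 20 to 45 minutes. The chosen times should cover both the rise and the plateau.

Granules can dissolve once stress is removed, but the cells go into fixative without a recovery period. RNA and protein could escape during permeabilisation, yet paraformaldehyde comes before Triton and should retain both. Hybridisation can weaken epitopes, and RNases in antibody solutions can reduce the RNA signal. However, this staining order is workable with ordinary RNA handling, and bright nuclear poly(A) and diffuse protein staining in vehicle cells would show whether each channel had survived.

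I also wonder whether something else could be counted. Nuclear speckles contain poly(A) RNA, but the cytoplasmic requirement, DAPI and confocal stacks exclude them. Processing bodies also increase with arsenite, but they generally lack strong poly(A) and G3BP1 staining. Single-stain and secondary-only controls address false overlap, while vehicle wells would reveal granules caused by handling or the coating. Arsenite can round cells up and cause their loss, although an hour on poly-L-lysine makes serious selective detachment unlikely.

Finally, the threshold could miss the earliest tiny assemblies, and later fusion reduces granule number. Neither matters much here, since responding U2OS cells usually retain well over three granules within the hour. Requiring all three labels may place the apparent onset slightly late, but the practical needs a time at which students can reliably see granules, which is what this score measures.

I would run this as written and choose the earliest time on the plateau. I am confident that the remaining risks are small and unlikely to shift the fixation time enough to matter for the practical.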